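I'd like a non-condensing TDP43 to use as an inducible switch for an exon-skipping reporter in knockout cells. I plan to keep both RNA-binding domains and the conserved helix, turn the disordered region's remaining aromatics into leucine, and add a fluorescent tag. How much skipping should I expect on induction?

You are changing many parts to remove one behaviour, and parts with second jobs take those jobs with them. Network modellers meet this when they shuffle learned connections to erase wiring: they probably also destabilise activity, so wiring gets too much credit for performance.

Your leucines will remove splicing support along with condensation. Expect a poor switch, little better than deleting the domain, which could wrongly persuade you that soluble TDP43 cannot work.

Even with the helix intact, skipping relies on two tryptophans in the disordered flank, which droplets can do without. Keep them and the tyrosine, and change just the phenylalanines in the C-terminal disordered segments to serine. That version stays diffuse and retains most skipping activity. Compare it with wild type at equal abundance when you set your induction level.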